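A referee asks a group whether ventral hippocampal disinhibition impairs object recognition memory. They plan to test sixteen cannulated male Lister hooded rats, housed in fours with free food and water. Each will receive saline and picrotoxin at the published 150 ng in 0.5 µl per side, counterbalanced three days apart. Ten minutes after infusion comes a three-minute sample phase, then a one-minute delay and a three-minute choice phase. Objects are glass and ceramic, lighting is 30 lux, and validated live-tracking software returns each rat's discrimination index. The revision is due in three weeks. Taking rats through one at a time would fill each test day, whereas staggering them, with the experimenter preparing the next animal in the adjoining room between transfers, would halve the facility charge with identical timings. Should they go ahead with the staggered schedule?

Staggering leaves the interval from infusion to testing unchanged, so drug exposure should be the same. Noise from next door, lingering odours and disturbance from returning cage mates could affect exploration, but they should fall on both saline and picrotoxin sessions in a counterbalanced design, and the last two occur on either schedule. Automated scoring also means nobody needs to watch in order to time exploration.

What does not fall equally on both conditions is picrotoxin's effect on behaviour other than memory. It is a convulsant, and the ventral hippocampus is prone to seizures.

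Leaving the room therefore rests on the published dose being free of such effects in these particular rats. Publication cannot guarantee that, because cannula placement, sensitivity and closeness of observation all vary. Nor could the staggered experiment test the assumption, since an unwell rat and a forgetful one may return the same index.

I can argue only as far as that gap. What fills it is an empirical fact about the preparation: this dose can cause shaking or twitching in most rats and full seizures in a few, and can reduce exploration of the sample objects. Free food and water and a gentle task do not prevent it. Signs emerge roughly 5 to 30 minutes after infusion, so some precede entry to the arena. Not every laboratory finds this, and its role in poor recognition remains uncertain, which makes a local check necessary.

I would run one rat at a time, keeping it in view from infusion until testing ends and recording every seizure sign. I would first try 150 ng per side in two or three animals and reduce the dose if signs appear. I would also compare sample exploration under drug and saline. If poor discrimination accompanies signs or reduced sampling, the reply should describe impaired novelty preference and leave its cause open.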